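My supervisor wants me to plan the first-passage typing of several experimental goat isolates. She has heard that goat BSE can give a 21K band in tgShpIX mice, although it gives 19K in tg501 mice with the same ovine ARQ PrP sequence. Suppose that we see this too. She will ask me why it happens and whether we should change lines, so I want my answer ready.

I can tell her what happens more firmly than why. Experimental goat BSE gives 21K in a minority of tgShpIX mice and a substantial share of bank voles. The same homogenate gives only 19K in tg501, tg338, tg110, tga20 and RIII mice.

PrP overexpression or genetic background might account for the tgShpIX result, but neither is proven. I can't even say that the two ARQ lines really differ, because a small group can miss a minority type. Changing lines would therefore not guarantee a uniform result.

It would also leave the reverse problem. Classical scrapie gives 19K from about three quarters of transmitting isolates in bovine PrP mice, nearly half in VRQ mice and a few in ARQ mice. Those hosts may be selecting a hidden CH1641-like component, though that explanation is unsettled too.

Fortunately, I can type the isolates without knowing either cause. I will put each homogenate into ARQ, VRQ and bovine PrP mice, and calculate each line's efficiency as its positive fraction times a survival score. My scale for mean survival is 1.00 before day 200, 0.83 through day 299, 0.67 through 399, 0.50 through 499, 0.33 through 599 and 0.17 afterwards.

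Before requesting mice, I will score our existing references and see what happens when I shift each mean by its standard error. I will use the profile only if BSE holds a broad VRQ gap with no scrapie near it.

For the new isolates, I am looking for VRQ efficiency roughly 0.5 or more beneath both other hosts. One step beneath both, or a big drop from ARQ alone, can be scrapie. I will also blot each positive mouse, expecting mostly diglycosylated PrPSc from BSE in the bovine PrP line and much less glycosylation in scrapie-derived 19K.

Contradictory results or poor transmission throughout will be inconclusive. My recommendation is to keep tgShpIX, add the other two hosts, and rule out BSE only when transmission and blots both say scrapie.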